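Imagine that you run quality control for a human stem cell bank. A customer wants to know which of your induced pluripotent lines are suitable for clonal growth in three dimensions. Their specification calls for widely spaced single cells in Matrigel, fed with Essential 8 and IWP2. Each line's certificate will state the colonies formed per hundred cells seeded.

A rushed certificate could label a good line as poor, because cells protected only by Y-27632 still die under these conditions. Essential 8 is albumin-free, so include 1% (w/v) serum albumin along with 10 µM Y-27632 when you embed them. You can then expect survival on a par with 10% CloneR, and a fairer measure of each line. Not every laboratory finds this benefit. Before certifying anything, verify it with triplicate counts for the combination, each ingredient separately, and CloneR.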